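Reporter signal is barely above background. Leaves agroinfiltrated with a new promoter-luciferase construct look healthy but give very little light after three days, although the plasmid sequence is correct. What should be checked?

The promoter may simply be weak in leaves, but check delivery and detection first by infiltrating a known 35S-luciferase construct on the same leaf.

If that control is also dim, use fresh substrate matched to the enzyme. For firefly imaging, apply 1 mM D-luciferin and wait ten minutes in darkness. Then repeat with fresh cultures at OD600 0.4, 150 µM acetosyringone and young, expanded leaves.

If the control is bright, confirm by colony PCR that your Agrobacterium carries the plasmid. Good Renilla signal from the same T-DNA, if present, confirms delivery. Check the design too, since a short fragment may need a minimal promoter, and an upstream start codon can suppress translation.

With those excluded, supply the promoter's inducer or transcription factor, or try a longer fragment. Adding p19 or switching to NanoLuc can make weak activity measurable.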